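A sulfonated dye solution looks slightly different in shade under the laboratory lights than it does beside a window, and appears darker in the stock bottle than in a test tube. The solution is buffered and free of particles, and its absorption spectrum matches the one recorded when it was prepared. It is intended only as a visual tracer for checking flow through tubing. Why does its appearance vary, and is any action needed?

Nothing is wrong with the solution, and no action is needed. The unchanged spectrum shows that the dye is holding up, and what you are seeing comes from two ordinary optical effects.

1. The shade depends on the light source. Daylight contains a broad, fairly even spread of wavelengths, whereas fluorescent tubes and white LEDs are stronger in some bands than others. The dye absorbs the same fraction of each wavelength in both places, but the mixture left to reach your eye differs. If the dye is fluorescent, daylight may also give it a slight glow.

2. The darkness depends on the path length. Light travels through more liquid in the stock bottle, so more of it is absorbed. A solution that transmits half the light at a given wavelength through a 1 cm tube transmits only about 3% through a 5 cm bottle.

Carry on using it as your tracer. For the same reason that it looks paler in the test tube, it will look paler still in narrow tubing, so try a short length before diluting the stock. A white card behind the line makes the dye front much easier to follow. If you ever want to compare two samples by eye, put them side by side in identical tubes under the same light.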